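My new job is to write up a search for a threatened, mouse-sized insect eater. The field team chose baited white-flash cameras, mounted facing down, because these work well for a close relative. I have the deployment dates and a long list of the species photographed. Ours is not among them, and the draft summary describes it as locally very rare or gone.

Neither that list nor the relative justifies this wording. Such cameras can photograph other mammals readily yet detect Julia Creek dunnarts roughly a tenth as often as box traps do. Findings vary between labs, so I must check my own species.

I need p, its independent detections per working camera-night with our setup where it certainly lives. Our n nights then had probability P = 1 − (1 − p)^n of finding a similar population. I will report P and, if it is low, call the search inconclusive and recommend whichever method performs better at occupied sites.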